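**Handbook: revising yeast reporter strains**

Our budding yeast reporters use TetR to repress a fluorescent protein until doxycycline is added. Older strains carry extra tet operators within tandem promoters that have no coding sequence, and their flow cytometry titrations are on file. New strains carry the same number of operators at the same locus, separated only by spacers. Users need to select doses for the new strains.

Fluorescence reflects how much TetR the extra sites leave free, and bare operators tend to leave less than operators within promoters, even geneless ones.

1. Add doses below the archived range, because the midpoint will probably drop despite the matched count.
2. Include untreated and saturated cultures, because leak should rise and fold induction fall.
3. Run an older strain alongside, because evidence in yeast is slim and the difference must be measured.
4. Try fewer operators if you need the former response, because each site is now likely to sequester more.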